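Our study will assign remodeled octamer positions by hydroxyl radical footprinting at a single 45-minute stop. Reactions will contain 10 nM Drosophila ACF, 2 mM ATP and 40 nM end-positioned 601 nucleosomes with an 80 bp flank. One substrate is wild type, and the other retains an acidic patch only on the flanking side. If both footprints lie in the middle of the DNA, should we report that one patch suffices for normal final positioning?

Reporting normal final positioning could mistake an intermediate for the product. When ACF is limiting, this one-patch nucleosome can reach the middle early and take overnight or days to move toward an end. A footprint records where the octamer is at the stop, and finer resolution cannot show where it goes later.

Position assignments will therefore require these steps.

1. We will footprint a time course with 100 nM ACF, leaving nucleosomes and ATP unchanged, to bring both phases within an ordinary session.
2. We will footprint the 10 nM reaction after about 17 hours at room temperature. The delay is known only qualitatively, from one ACF preparation, so our timing may differ.
3. We will add a sample near 90 hours if those results conflict, the pattern is still changing or we cannot supply excess ACF. We will not assume that sample is complete.
4. No-ATP and wild-type controls will run throughout. Drift without ATP, or wild-type particles losing centering or falling apart, will require fixing stability first.

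If both reactions remain centered, we will retain the 45-minute stop. If only the one-patch substrate moves on, and only with ATP, we will report its centering as transient.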